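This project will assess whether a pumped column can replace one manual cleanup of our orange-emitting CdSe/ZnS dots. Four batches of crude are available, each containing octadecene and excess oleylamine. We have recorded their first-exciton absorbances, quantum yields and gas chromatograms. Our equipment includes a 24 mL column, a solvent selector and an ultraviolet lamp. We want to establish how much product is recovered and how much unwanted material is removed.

The natural first attempt would be to precipitate the dots with ethanol and pump the suspension over beads. We will avoid this because those agglomerates do not adhere independently, and ethanol leaves less oil on the bed. We will load with methanol, under which the immiscible oil forms a dot-bearing film on the beads. Ethanol will serve only as the last wash, where its greater extracting power is useful.

Each batch will first be shaken with methanol and beads under the lamp. We will proceed when the beads acquire a fluorescent coat. Loose flocs or floating droplets will count as failed wetting.

The packing will be 70–110 μm nonporous glass, silanized with octadecyl groups. A dye injection will establish VE, the volume at which 99.5% of the integrated signal has emerged.

After methanol conditioning, we will deliver a weighed 2 mL portion of crude together with methanol at 10 mL/min or less. The band may occupy up to three quarters of the bed. About 2 VE of methanol will follow, then about 0.5 VE of ethanol, and finally hexane, with collection guided by fluorescence. Breakthrough during loading will prompt a wetting check and a reduced load. Breakthrough in ethanol will prompt a shorter wash.

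We will report recovery as (product absorbance × product volume)/(feed absorbance × feed volume), correcting first-exciton readings for dilution. Waste will be evaporated and its residue dried overnight at 100 °C, and residue mass over crude mass will give removal. Quantum yield and gas chromatography will be repeated on the product and on a portion precipitated and centrifuged once.

For planning, we anticipate recovery and removal each near four fifths, with purity and solvent use resembling the manual step. Support for these expectations is narrow, so we will report every batch separately.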